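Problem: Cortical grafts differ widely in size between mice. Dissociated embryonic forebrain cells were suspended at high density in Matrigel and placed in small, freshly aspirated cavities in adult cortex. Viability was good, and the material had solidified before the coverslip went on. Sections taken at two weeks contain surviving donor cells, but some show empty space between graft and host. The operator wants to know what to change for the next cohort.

The telling detail is that the material solidified and still left spaces. Failure to gel is therefore an unlikely cause, and the carrier may contain too much Matrigel.

General instructions specify at least 3-4 mg/mL protein for firmness, which encourages rich mixes. In this preparation, however, even one part Matrigel to two or three parts medium can produce irregular grafts that meet the host poorly. About 2 mg/mL is enough to set and retain cells. Support from the walls and the cells themselves may explain this, although that has not been tested.

Correct the procedure as follows.

1. **Reduce the carrier to one part Matrigel and four parts medium.** This is the main correction. Write down the stock concentration and divide by five to obtain the carrier's concentration, because lots differ.
2. Keep the carrier cold and resuspend to about 500,000 cells/µL.
3. Irrigate the cavity until bleeding has stopped, typically for 5-20 minutes.
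4. Dispense π × radius² × depth. For a width of 1.25 mm and a depth of 1 mm, this is 1.23 µL. Have roughly 0.5 µL more ready to replace absorbed fluid.
5. Leave it for 10-30 minutes, then seal with a coverslip. Liquid at ten minutes may simply need longer. When layering, give the first layer 20-30 minutes.

This recipe was developed with 20 ng/mL VEGF and methylprednisolone in the carrier, and their separate effects are unknown.

Confirm the fix locally, since support for it is limited and experience elsewhere is mixed. Graft 1:3, 1:4 and 1:5 from your lot, and examine area, animal-to-animal spread, border gaps and evenness at two weeks. Assess vessel density separately against the opposite hemisphere, as 1:5 may give smaller grafts with more vessels. If gaps persist, test further dilution before enrichment. Titrate afresh for larger or open sites, sparser suspensions, different cells or different scaffolds.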